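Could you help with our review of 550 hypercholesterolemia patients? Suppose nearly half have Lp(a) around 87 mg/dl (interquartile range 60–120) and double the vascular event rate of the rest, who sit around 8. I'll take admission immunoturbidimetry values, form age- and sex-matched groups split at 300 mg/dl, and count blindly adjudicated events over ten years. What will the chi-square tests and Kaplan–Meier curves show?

The comparison depends on how many patients fall on each side of the dividing line. Nearly half of 550 gives about 260 patients with raised Lp(a). A median of 87 mg/dl and an interquartile range of 60–120 imply a standard deviation of roughly 0.5 on the natural log scale. A value of 300 mg/dl lies about 2.4 standard deviations above that median, so roughly 1% of these patients, perhaps two or three, would exceed it. It is also above the undiluted range of many immunoturbidimetric assays, so even those few might be recorded only as exceeding the upper limit.

The choice of threshold could in principle create or erase an association, but reasonable choices would matter little here. With clusters around 8 and 87 mg/dl, a split at 30 or 50 mg/dl separates much the same people. A split at 300 instead puts almost every high-risk patient in the comparison group. The likely explanation is a unit slip, since 300 mg/l equals the conventional 30 mg/dl.

For illustration, take ten-year event risks of 20% and 10%. A split at 30 mg/dl would give about 52 events among 260 patients against 29 among 290, with a chi-square near 11 and p around 0.001. A split at 300 would give probably zero or one event in the high group, against about 15% in everyone else. Matching cannot supply the missing patients.

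As written, the analysis will therefore be uninformative despite the real doubling of risk. Expected counts will be too small for a valid chi-square test, and the high group's Kaplan–Meier curve will be flat or have one or two huge steps, if the group exists at all. Confirm the laboratory units and split at 30 mg/dl, which should give clearly separating curves and a roughly twofold difference.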